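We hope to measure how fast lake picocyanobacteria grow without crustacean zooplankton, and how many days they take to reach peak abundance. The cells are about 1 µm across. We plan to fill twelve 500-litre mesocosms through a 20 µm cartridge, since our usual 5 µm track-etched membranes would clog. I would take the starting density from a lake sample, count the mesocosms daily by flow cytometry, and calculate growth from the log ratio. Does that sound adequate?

Establish that your filling line delivers the cells before you fill any experimental tanks. Expect a 20 µm cartridge, spun-bonded or pleated, to lose a third to a half of cultured Synechococcus, although a 5 µm track-etched membrane loses very little. Should your lake cells respond similarly, a population that doubled after being halved would appear not to have grown, and its peak could come late.

Start with 35 µm pleated polypropylene, which can deliver around 90% of the cultured cells. To find out whether that carries over to your lake, pump a full 500 litres through the actual line at filling speed. Count the incoming water and the mixed tank by flow cytometry, and compare the recovered fraction with that from your membrane. Do this two or three times. If the cartridge is clearly worse, try a coarser grade or another product and measure again. Inspect the filtrate for zooplankton too.

Fill with a cartridge that matches the membrane and excludes the animals, then calculate growth as ln(Nt/N0)/t, taking N0 from each filled mesocosm.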